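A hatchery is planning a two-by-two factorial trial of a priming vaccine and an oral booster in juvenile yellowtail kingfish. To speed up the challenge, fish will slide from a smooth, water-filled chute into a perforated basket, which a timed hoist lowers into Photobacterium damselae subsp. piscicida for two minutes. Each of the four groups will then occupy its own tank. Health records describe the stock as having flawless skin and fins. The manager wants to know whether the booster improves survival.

Flawless skin and gentle transfer leave this bacterium almost no way in.

**1. Will a stronger bath ensure enough control deaths?**

Probably not. The organism appears to penetrate skin and mucus poorly, so mortality stays low and irregular even at 10⁷ CFU/mL. A useful booster would have few deaths to prevent.

**2. What should change before the basket is lowered?**

With ethical approval, a blinded operator should anesthetize every fish and make one 1–2 mm tail cut. Deaths should then follow dose. Support for this is slim, so test tenfold steps from 10⁴ to 10⁷ CFU/mL three weeks beforehand, using about 20 cut, unvaccinated fish per dose across two tanks, plus intact comparators. Select the concentration killing 60–80%. Cutting may conceal any benefit acting in the skin.

**3. Does each group need its own tank?**

No, that confounds treatment with tank. Uninjured fish seldom acquire infection from neighbors, so mark the groups and mix them equally. Check for spread through fresh cuts by holding cut, sterile-bath fish both among them and on separate water.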